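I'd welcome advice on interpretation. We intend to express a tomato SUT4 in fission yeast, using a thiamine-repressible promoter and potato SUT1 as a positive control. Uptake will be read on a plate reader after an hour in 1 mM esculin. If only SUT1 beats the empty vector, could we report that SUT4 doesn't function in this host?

Not yet, because your control and your unknown may need different amounts of input. Whenever a setting is tuned to the more responsive of two systems, the other can work perfectly and register nothing. Long pieces of healthy rat lymph vessel usually ignore pressure gradients that inhibit pumping in short pieces, probably because they experience too little shear.

Your SUT1 resembles the short piece. SUT4-type transporters have lower affinity, so you risk blaming the host for a shortage of substrate.

In budding yeast, 1 mM esculin can leave active potato SUT4 at empty-vector level, probably through low occupancy, whereas 8 mM at pH 5 reveals it. Results elsewhere are inconsistent, and for your gene and host I can only suspect the same. Compare 1, 2, 4 and 8 mM at pH 5, each against its own empty vector, making sure the esculin stays dissolved. Any signal should fall more with 20 mM sucrose than with glucose or sorbitol. If nothing emerges, use radiolabelled sucrose before reporting.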